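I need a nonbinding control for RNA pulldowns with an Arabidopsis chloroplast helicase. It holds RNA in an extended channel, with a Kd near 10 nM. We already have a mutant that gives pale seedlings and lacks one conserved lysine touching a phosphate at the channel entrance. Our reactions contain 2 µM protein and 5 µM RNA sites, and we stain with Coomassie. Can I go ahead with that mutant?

Use beads without RNA as your negative control for now, because that mutant may well give a nearly full-strength band. Pale seedlings do not imply lost binding. The other channel contacts remain, and even a tenfold rise in Kd would leave your RNA sites fiftyfold above it, with over 95% of the protein bound before washing. For a nonbinding protein, try removing several central contacts and confirm that it folds. Single substitutions have a mixed record, so check any candidate by titrating it against trace RNA in a gel shift.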